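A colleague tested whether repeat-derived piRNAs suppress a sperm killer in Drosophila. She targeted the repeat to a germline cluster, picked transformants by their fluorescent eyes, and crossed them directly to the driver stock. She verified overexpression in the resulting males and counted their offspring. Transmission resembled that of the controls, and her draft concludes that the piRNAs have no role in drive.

Excise the eye marker and repeat the crosses before interpreting this result. Its strong promoter could mask the insert's activity even while sequencing reports overexpression in exactly the right males. Such interference has little evidence behind it and no established mechanism, but her design cannot exclude it.

For a loxP-flanked marker, she should introduce Cre, select marker-negative descendants, remove Cre, and verify marker loss and insert retention by PCR. Other constructs need editing or rebuilding.

The retest needs parental, marked and unmarked chromosomes on a common background, with small RNA libraries and ten or more fathers apiece. Each father's corrected transmission is D/(D + wN), where D and N count driver and non-driver offspring, and w is the driver to non-driver ratio from heterozygous mothers.

The draft also needs corroboration from raising the native repeat's RNAs. A Kipferl mutant qualifies only once replicate testis libraries confirm that rise in the genotype scored, and it remains supporting evidence because other repeats change too. Agreement, together with suppression seen only after excision, would suggest that the marker hid a real effect.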